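A typical G protein-coupled receptor crosses the membrane seven times. Some programs that count such crossings score well on proteins in general, yet miscount about half of this family. Nobody knows exactly why, although related sequences may trip the same weakness repeatedly.

Food analysts have a similar difficulty. An antibody test can recover most of the egg protein in a heavily dosed biscuit, but a much smaller share of a trace, for unknown reasons. Using the first recovery for the second understates the allergen.

Both fields go wrong by letting one class of samples speak for another. Let's try a third.

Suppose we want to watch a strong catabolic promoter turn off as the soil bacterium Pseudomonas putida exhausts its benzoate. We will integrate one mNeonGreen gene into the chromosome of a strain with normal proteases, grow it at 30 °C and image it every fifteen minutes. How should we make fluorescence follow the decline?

You would add a degradation tag, choosing from published figures. But those describe another class, and will make ours seem more like it than it is. Mostly they concern GFP on plasmids, our equivalent of the general benchmark or the heavily dosed biscuit. We could overestimate brightness and miss the shutoff entirely.

In Salmonella, even the intermediate AAV tag can leave a strong single-copy reporter dark, probably because proteases outrun maturation. Nominally slow ASV already gives the unusually sensitive mNeonGreen a half-life of about an hour there.

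Labs disagree, and turnover varies among species, so for Pseudomonas this is only a suspicion. Start with ASV, alongside an untagged strain at the same locus. Check both against nonfluorescent cells, block translation with drugs that work in your strain, and find when the tagged-to-untagged ratio halves.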